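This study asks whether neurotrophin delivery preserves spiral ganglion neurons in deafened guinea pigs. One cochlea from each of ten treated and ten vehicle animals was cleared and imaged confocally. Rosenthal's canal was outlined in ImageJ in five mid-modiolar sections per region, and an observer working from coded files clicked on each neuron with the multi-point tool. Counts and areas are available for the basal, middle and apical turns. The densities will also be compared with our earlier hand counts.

Recorded counts will enter the analysis unscaled. Density will be calculated for each section as 10,000 × count / area in µm² and averaged by turn within each cochlea. A mixed model will include treatment, turn and their interaction, with animal as a random effect. Treatment differences will be presented with 95% confidence intervals.

We considered whether a software correction was needed, because some ImageJ counts of these neurons run high by more than half. This happens with automatic detection by the ITCN plug-in at threshold 0.0, reportedly the only value available in the official website's release. Such data call for a recount at 0.1 or approximate scaling by 0.63. Here a person identified every neuron and ImageJ merely recorded the clicks, so no detection threshold was involved and scaling would bias the densities downward.

A second blinded observer will recount a sample from each turn to assess agreement. The earlier hand counts will be compared directly, once tissue preparation and counting criteria are confirmed to match.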